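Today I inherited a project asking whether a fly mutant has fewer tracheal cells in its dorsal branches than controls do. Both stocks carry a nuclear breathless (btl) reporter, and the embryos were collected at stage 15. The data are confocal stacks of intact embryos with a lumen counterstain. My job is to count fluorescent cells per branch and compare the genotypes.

Does it matter that btl also labels midline, amnioserosa, lateral ectoderm and endoderm? It would if I were sorting dissociated embryos, because brightness alone would pool those tissues with trachea, beyond what a midline control could correct. These embryos are intact, however, and I can see which nuclei lie along each branch. The reporter suits this job. I will hide the genotypes, count nuclei along the dorsal branches of matching segments, average within each embryo, and compare the groups with embryos as the replicates.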